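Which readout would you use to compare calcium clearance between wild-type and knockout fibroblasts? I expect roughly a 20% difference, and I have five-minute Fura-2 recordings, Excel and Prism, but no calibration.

I'd use the decay rate constant, k, from a single exponential fitted to the falling phase of the 340/380 ratio. It needs no calibration and depends less on peak height than the raw slope does.

1. In Excel, subtract background from each wavelength and calculate the ratio for each cell.
2. Check for drift, since the two signals can fade at different rates and shift k by as much as your expected effect. Unless it's negligible over five minutes, fit D(t) = a·exp(−bt) to a long, quiet pre-stimulus stretch of the field's average ratio and multiply each trace by D(0)/D(t). Leave out the final frames, where calcium often remains elevated. Unresponsive cells should now stay flat.
3. Start each decay fit after the rounded top of the peak, for example once the response has fallen to 80%, and call that time zero. If your protocol includes calcium removal, start once the solution exchange is complete. Use the same rule and window length for both genotypes.
4. Fit Prism's one phase decay model with the plateau left free, though this won't replace drift correction. Ideally you want at least ten points on the fall and enough tail to see it level off. Check the residuals for systematic curvature.
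5. Take the median k for each coverslip, then average by genotype for each independent experiment. If the genotypes were run side by side, use a ratio paired t test with experiments as n, and report the percentage difference with its confidence interval.

Compare resting and peak ratios too, and plot k against peak. Clearance depends on calcium concentration and the ratio is nonlinear, so different peaks could mimic a 20% effect. If they differ, compare the rate of fall at the same ratio in both groups, using a short linear fit around that value. If the decays aren't exponential, use the time to half recovery instead. I'd avoid area under the curve, which mixes response size with clearance.

Check that loading was similar, because extra Fura-2 buffers calcium and slows the decay. Also, with agonist and external calcium still present, k reflects continuing release and entry as well as removal. For a cleaner test of extrusion, deplete stores with 1 µM thapsigargin, add calcium back briefly, then switch to calcium-free buffer with 0.5 mM EGTA. I'd plan on five or six independent days, adjusting for the scatter in your existing data.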